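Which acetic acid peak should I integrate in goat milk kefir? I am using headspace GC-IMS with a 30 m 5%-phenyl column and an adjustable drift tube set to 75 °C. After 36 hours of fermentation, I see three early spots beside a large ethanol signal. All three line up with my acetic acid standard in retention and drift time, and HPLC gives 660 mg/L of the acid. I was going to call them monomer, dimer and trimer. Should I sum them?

Confirm their identity first. On some setups, ethyl acetate matches two acetic acid peaks and diacetyl matches the third, and kefir can contain both. HPLC proves that the acid is present, but IMS can miss it even around 700 mg/L. You could be overreporting acid while losing two aroma compounds. The evidence is thin and other labs resolve all three, so check your own system.

1. Run acetic acid, ethyl acetate, diacetyl and ethanol separately and map the overlaps. Ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

2. Do the test that matters most. Measure a similar product with little yeast activity and at least 660 mg/L of assayed acid, or spike your kefir with acid at matched pH. If the spots fail to appear or grow, the acid is unlikely to explain them. Sensitive instruments or more acidic products can give real acid peaks.

3. If the acid fails that test, tentatively relabel only the spots matching your own ethyl acetate or diacetyl standards. Note the overlap and report the acid from HPLC.

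4. Cross-check by GC-MS if possible. Starting above m/z 47 to avoid ethanol loses the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl is easier to confirm.

5. If peaks overlap and your hardware permits, measure 50 ppm acetic acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid. Cover the whole range, since it can leave one acid peak and land on another, and watch for a mixed dimer. Take the lowest temperature that separates them cleanly, perhaps near 120 °C. Heating adds noise and may not improve sensitivity. Alternatively, a polar column should remove the coelution.

6. Rerun the standards at your chosen temperature and confirm separation in an ethanol-rich sample, checking ethyl acetate separately.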